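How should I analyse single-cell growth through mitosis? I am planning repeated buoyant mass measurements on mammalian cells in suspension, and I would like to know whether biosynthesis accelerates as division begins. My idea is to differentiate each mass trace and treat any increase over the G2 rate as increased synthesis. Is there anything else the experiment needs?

Yes, because swelling can pass for synthesis. It contributes to an early mitotic rise in ATCC L1210 cells, where inhibiting it removes the excess although translation stays high. With that stock, include the inhibitor from the outset.

For any other line or stock, first compare untreated peak rates in early mitosis and late G2. Averages that span the metaphase slowdown can conceal a rise. Some cells, including ECACC L1210, have none, which leaves no excess to explain.

If yours have one, take readings about a minute apart with and without 10 µM EIPA, introduced 1–4 hours before mitosis and left in. Check that volume or density shows suppressed swelling and that G2 growth is unaffected. Time entry independently of swelling. Measure prophase translation in both groups, for example with 10-minute O-propargyl-puromycin pulses normalised to G2, and avoid mitotic arrest.

If the rise remains, treat biosynthesis as more plausible. If it falls along with translation, report the cause as unresolved. If it disappears with translation unchanged, describe it as EIPA-sensitive and probably swelling-related, and report the translation result separately.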